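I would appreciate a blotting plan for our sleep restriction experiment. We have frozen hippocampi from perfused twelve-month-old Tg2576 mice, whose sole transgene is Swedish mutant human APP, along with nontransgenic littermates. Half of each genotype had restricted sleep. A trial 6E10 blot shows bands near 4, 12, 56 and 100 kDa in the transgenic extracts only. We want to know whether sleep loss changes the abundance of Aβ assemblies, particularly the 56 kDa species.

Your littermates are the appropriate genetic control. An additional one is needed when mice express human tau alongside human APP, because mutant human tau brain can give a 6E10 band near 55 kDa by itself. That possible cross-reaction rests on limited evidence from one line. Tg2576 has no human tau, so you can proceed without tau-only animals.

1. Extract all hippocampi with the same buffer and protease inhibitors. Keep handling and heating identical, since sample preparation can alter Aβ assemblies.
2. Load equal protein on 4–12% Bis-Tris gels, distributing both sleep groups across them. Include nontransgenic littermates, synthetic Aβ and a pooled reference sample on each gel.
3. Transfer to PVDF, record a total protein stain and probe with 6E10. Use a dilution series to find the linear range.
4. Incubate a duplicate with secondary alone. Mouse IgG heavy chain runs around 50 kDa and can persist after perfusion. If it appears, deplete IgG or use directly conjugated 6E10.
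5. Probe another duplicate with an APP C-terminal antibody. The band near 100 kDa probably contains full-length or soluble APP, while the one near 12 kDa could be C99 and should not be assumed to be a trimer.
6. Immunoprecipitate with Aβ40 or Aβ42 end-specific antibodies and check whether the 56 kDa species is recovered. Include a buffer-only precipitation to reveal signal from the capture antibody.
7. Measure each validated band separately, normalize to total protein and the pooled reference, and compare sleep groups with each mouse as one replicate.

You can read a band that requires 6E10 and appears only in the transgenics as APP-derived in the usual way. Steps 5 and 6 then help determine whether it belongs in your Aβ measurement.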